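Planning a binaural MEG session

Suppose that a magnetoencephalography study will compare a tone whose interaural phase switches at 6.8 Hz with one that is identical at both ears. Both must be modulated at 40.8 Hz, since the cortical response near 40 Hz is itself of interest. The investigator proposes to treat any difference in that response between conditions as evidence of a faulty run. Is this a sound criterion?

In EEG, such switching increases the average measured 40.8 Hz response even though the envelope is unchanged. MEG need not behave identically, but equality is an unsafe requirement. Whether the switching response's sixth harmonic adds in or the 40 Hz response itself changes, a good run could fail. Modulating at 81.6 Hz leaves no detectable EEG difference, but would abandon this study's question. The investigator should therefore retain 40.8 Hz, judge runs by artifact rejection rates and noise in nearby nonharmonic bins, and measure envelope encoding from the identical-ear trials.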